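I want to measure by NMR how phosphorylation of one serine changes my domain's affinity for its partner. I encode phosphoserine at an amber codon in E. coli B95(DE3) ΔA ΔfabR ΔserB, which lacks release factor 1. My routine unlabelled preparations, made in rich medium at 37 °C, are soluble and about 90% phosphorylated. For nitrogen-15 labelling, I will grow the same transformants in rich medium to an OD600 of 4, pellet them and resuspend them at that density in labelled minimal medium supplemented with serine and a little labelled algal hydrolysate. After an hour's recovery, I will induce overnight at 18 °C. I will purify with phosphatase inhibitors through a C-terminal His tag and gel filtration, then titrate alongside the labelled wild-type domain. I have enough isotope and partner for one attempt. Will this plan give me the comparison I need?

Your C-terminal tag selects for full-length protein, and without release factor 1 there should be little truncation anyway. The inhibitors should protect the phosphate after lysis. Unlabelled serine will weaken some signals, particularly those of serine and glycine, but you need only a handful of good peaks to follow binding. None of that threatens the comparison.

Does your 90% figure carry over to the labelling culture? It comes from rich medium at 37 °C, and you are changing the medium, temperature and growth state together. Deleting serB lets phosphoserine accumulate, but it also obliges you to supply serine, which inhibits SerA, the first enzyme on the route to phosphoserine. If charged suppressor tRNA runs short, ribosomes in this strain cannot readily terminate at the amber codon, so near-cognate tRNAs can insert residues such as glutamine. A long induction also gives cellular phosphatases time to act before any inhibitor arrives. The hydrolysate and dense culture may help, but neither guarantees the outcome.

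Either failure would give you soluble, full-length, tagged protein that passes through both columns with the phosphorylated form. A good yield would therefore tell you little. With a mixed sample, peaks common to the different forms would report a blend of affinities, probably making phosphorylation look less important than it is. Resolved peaks might rescue the analysis, but they would be weaker, and the forms would compete for partner. If very little were phosphorylated, you could end up comparing two essentially unmodified domains.

I can't predict the fraction you would get, but the risk is too substantial for a single attempt. First run a small culture through the exact labelling protocol with unlabelled ingredients, matching the aeration as closely as you can. Examine the product by intact mass spectrometry, which can distinguish phosphoserine from serine or glutamine at that site. Commit the isotope only when that rehearsal gives about 90% phosphorylation, and repeat the mass measurement on the labelled batch before you use any partner.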